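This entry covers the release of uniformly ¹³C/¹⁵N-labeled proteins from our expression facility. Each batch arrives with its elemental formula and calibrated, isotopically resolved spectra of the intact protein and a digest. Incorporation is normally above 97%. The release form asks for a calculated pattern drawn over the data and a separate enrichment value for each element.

1. Calculate patterns with emass or another direct centroid program. Simply editing isotopicdist's abundances in MATLAB risks errors exceeding 5 ppm for highly enriched peptides and 15 ppm for proteins, which can masquerade as poor calibration.

2. Test the program at 100% labeling, since those figures are provisional and cannot serve as corrections. Require agreement well within 1 ppm with this sum: unlabeled monoisotopic mass + 1.0033548 Da × carbon count + 0.9970349 Da × nitrogen count.

3. Select large, intense peptides, because small ones constrain nitrogen poorly and weak ones can converge falsely.

4. Step through both enrichments, finishing at intervals of 0.1 percentage point, and match peaks within 1 ppm. Looser matching hides the 6.3 mDa difference that distinguishes the labels. If the data are less accurate, determine one enrichment independently.

5. Set each pattern's tallest peak to 100, enter zero for absent observed peaks, and minimize √mean[(simulated − observed)²]. This penalizes misplaced peaks.

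6. Accept a compact interior minimum below about 10. Quote a range for unusually broad envelopes, as labeling may be mixed.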